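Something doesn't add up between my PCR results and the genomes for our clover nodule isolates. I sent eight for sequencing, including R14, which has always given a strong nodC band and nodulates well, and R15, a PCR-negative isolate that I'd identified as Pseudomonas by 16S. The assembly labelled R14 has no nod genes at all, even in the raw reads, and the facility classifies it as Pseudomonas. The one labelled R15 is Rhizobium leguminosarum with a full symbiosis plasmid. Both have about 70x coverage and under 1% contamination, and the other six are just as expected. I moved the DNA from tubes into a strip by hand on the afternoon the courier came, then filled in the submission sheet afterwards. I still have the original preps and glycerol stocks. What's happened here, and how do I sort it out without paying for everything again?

R14 and R15 were almost certainly swapped, most likely during the transfer into the strip or on the submission sheet. Each genome is clean and matches what you expected of the other, so you shouldn't need to resequence.

Run nodC PCR on both original preps with a no-template control, and send their 16S products for Sanger sequencing. Compare those reads with the 16S genes in the assemblies. You can start today for free by aligning your old R15 read to the assembly labelled R14.

If the R14 prep is nodC positive and Rhizobium, and R15 is Pseudomonas, the swap happened after the DNA left those tubes and you can relabel the data. If the preps are reversed too, streak both glycerol stocks and repeat the tests on single colonies to see whether the stocks are also mislabelled. That is worth doing anyway before you share or deposit either strain.

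Once confirmed, rename the reads and assemblies, keep a record of the original names and your evidence, and tell the facility. Check the strip order too: if these two sat in mirror-image positions, the whole strip may have been reversed, which could go unnoticed among similar rhizobia. In that case, check the other six by Sanger sequencing a locus that differs between their assemblies.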